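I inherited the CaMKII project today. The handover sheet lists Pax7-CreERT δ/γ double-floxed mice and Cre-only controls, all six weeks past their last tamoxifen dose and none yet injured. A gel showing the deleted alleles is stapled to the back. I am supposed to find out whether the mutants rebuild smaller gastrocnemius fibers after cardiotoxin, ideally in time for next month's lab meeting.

That gel only tells me about DNA. These satellite cells have mostly been idle, and they could still contain CaMKII three months on, making mutants look normal. That observation is tentative, so I'll blot some freshly isolated cells.

Postponing won't reliably help, but making them divide should. I'll use the first cardiotoxin injection purely for depletion in both genotypes. Eight weeks later, I'll take myoblasts from a subset's healed muscles for a western. If the protein has cleared, I'll reinjure the rest and size their fibers on day 14. Lab meeting gets a progress report.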